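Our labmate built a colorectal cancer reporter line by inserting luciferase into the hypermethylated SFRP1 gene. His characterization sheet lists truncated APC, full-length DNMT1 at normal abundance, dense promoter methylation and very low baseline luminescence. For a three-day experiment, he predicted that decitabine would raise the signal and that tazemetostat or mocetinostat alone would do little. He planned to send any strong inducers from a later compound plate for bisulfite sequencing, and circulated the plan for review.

Light from this kind of reporter reflects transcription from the gene's own promoter. Dense methylation and histone-modifying repressors together keep that promoter off, and demethylation generally has to come first before blocking a histone modifier achieves much.

The exception arises when cells have only a little truncated DNMT1. Their promoters can stay methylated yet respond roughly tenfold or more to an EZH2, EED or class I HDAC inhibitor alone, probably because the damaged protein recruits repressors poorly. The evidence for that comes from one allele in one background. In his line, however, DNMT1 is full length and normally abundant, and the truncation is in APC. His prediction is the right one, and he can proceed as planned.

1. Seed replicate wells sparsely enough that the cells keep dividing for three days, since decitabine depends on DNA replication.
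2. Apply a dose series of each drug separately, including 1 µM tazemetostat and 300 nM mocetinostat. Put solvent-matched vehicle wells on every plate.
3. At 72 hours, read luminescence and check viability, so that cell loss is not mistaken for a lack of response.
4. Calculate fold induction as the mean treated signal divided by the mean vehicle signal. Expect a clear rise with decitabine and small responses to the other two drugs. The exact values depend on the locus and the reporter background.
5. Run the compound plate under the same conditions, with decitabine as the positive control, and retest the strong inducers.
6. Bisulfite-sequence the promoter from treated and vehicle cultures, and call a compound hypomethylating only if methylation has fallen.

The plan is approved as written. He has no reason to expect large single-agent responses to the histone-directed drugs or to add experiments on DNMT1 recruitment.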